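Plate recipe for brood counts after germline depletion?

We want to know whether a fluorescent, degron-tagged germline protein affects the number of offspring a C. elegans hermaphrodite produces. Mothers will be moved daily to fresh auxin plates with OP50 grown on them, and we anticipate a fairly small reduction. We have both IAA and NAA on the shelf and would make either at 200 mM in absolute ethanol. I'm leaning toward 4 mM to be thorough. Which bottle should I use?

Best answer: Order a third bottle, K-NAA, which is NAA's water-soluble potassium salt, and start at 1 mM. Near 4 mM, both of your ethanol stocks give poorer OP50 growth than K-NAA does. Brood size responds to nutrition, so a small reduction could come from the food. Choosing NAA over IAA won't fully restore the lawn.

**Pour the plates.** Make 250 mM K-NAA in water and hold it at 4°C. When the agar has cooled to around 50°C, stir in 4 mL per liter. Leave some agar unsupplemented for controls.

**Keep the IAA for a pilot.** Count broods on both auxins, using tagged and untagged mothers. For reasons that aren't understood, the same target can give different phenotypes on the two, and there is no consistent winner. I wouldn't trust a slight or absent effect from either alone.

**Match the solvent.** Control ethanol equals stock ethanol percentage × final auxin concentration ÷ stock auxin concentration. Your stock calls for 0.5% at 1 mM and 2% at 4 mM, so the customary 0.25% suits neither.

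**Measure depletion in the germline.** Take images at 0, 30, 60 and 120 minutes, remove background, and normalize to the untreated average. A reporter nearly vanishes within an hour at 1 mM in larval uterine and vulval cells with eft-3>TIR1::mRuby, but your tissue and receptor line need their own time course. Include untreated animals with and without the receptor, since it alone removes nearly half of some targets.

**Check food before using strong IAA.** Compare plain, ethanol-only and auxin plates seeded the same way. If they differ, try giving each an equal amount of concentrated OP50 and see whether that evens out the supply.

Plan your counts around 1 mM K-NAA, confirmed against IAA, and reserve higher doses for inadequate depletion.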